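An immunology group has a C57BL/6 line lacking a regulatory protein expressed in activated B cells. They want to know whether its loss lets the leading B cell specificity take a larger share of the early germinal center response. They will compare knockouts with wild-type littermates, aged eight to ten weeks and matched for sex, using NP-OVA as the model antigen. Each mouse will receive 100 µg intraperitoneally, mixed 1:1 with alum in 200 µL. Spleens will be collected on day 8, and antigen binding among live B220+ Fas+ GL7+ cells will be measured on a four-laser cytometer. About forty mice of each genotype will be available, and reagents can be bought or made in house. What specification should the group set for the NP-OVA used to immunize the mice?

We are looking for an increase in a share, so we need a wild-type response in which one specificity leads but still has room to gain. The usual order would be NP-OVA with roughly 15 to 20 haptens per protein, so let's see whether that serves.

During coupling, NP goes onto lysines, of which ovalbumin has about twenty. Heavy coupling gives NP-specific cells a highly multivalent target while altering the surface that OVA-specific cells recognize. Next the conjugate goes onto alum and into the peritoneum. Free hapten, aggregates and endotoxin could each change the response, but a single purified lot makes them small and equal between genotypes. Once B cells take up the antigen, both NP binders and OVA binders present OVA peptides, so neither lacks a source of T cell help. They do compete for that help, however, and the cells that capture more antigen have the advantage.

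Hapten density therefore helps set the very hierarchy we want to measure. With a heavily loaded conjugate, NP binders may already be near their practical ceiling in wild types on day 8, and a knockout that really favors the leader could look unchanged. Could we fix that at the cytometer? Changing the probe's valency changes which affinities we detect, but it cannot restore competitors that were never recruited. Could we simply use one or two NP per protein? Then some molecules would carry none, and NP might not lead at all.

We want something in between, and the facts given don't tell us exactly where. With forty wild types, we can spare twelve to compare about 3, 7 and 15 NP per OVA, four mice each, at the planned dose and harvest day. We would read these with NP on an unrelated fluorescent carrier and with labeled, unhaptenated OVA.

So we specify one purified, low-endotoxin lot with a measured, modest substitution ratio, provisionally about 7 NP per OVA. The pilot fixes the final ratio as the one at which NP clearly leads, at no more than about half of germinal center cells, with OVA binders readily detectable. We can be confident that the ratio needs choosing this way, though only moderately sure that 7 will be the winner.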